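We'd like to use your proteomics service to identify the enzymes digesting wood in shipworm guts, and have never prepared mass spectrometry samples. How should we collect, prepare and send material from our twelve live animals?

Please send dissected, snap-frozen samples on dry ice, and leave extraction and trypsin digestion to us. Keep the animals in their wood until dissection, then work on ice, rinsing briefly in sterile seawater.

Collect cecum contents, rinsed cecum wall, digestive gland and gills separately. Include the gills because their bacterial symbionts make enzymes that reach the gut. Pool three animals per tissue for four replicates, aiming for 10 to 20 mg each, although less often works. Freeze in low-bind tubes without buffer or fixative and store at -80°C. Wear nitrile gloves, clean tools between tissues and avoid detergents.

Ship overnight early in the week, with a sample list, the species and wood type. Send any host or symbiont sequence data, since identification depends on it. If none exists, freeze a little of each tissue for RNA sequencing.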